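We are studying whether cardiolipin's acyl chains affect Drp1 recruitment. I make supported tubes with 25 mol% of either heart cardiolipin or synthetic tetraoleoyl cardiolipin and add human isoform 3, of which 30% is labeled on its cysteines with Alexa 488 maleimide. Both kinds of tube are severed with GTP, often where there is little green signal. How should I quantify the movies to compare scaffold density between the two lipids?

Cuts at dim sites can arise when unlabeled Drp1 builds the active scaffolds and the labeled protein barely participates. Alexa 488 maleimide can eliminate lipid-stimulated hydrolysis and sometimes binding, so successful severing does not validate your density measurement. Not every lab sees the same labeling effects, which is why you should test your stock directly.

1. Apply only labeled protein to each tube type. Wash after ten minutes and see whether it remains bound.
2. Measure its GTPase rate, again with no unlabeled protein, using malachite green (1 µM protein, 1 mM GTP, 37 °C). Include reactions without lipid and with each cardiolipin at 25 mol% in DOPC liposomes (100 µM lipid).
3. Calculate stimulation as liposome rate over lipid-free rate. Reject a probe scoring near one where wild type is stimulated, and compare raw rates.
4. If needed, screen mEGFP fusions, which lose activity at either terminus, or BODIPY-FL iodoacetamide, which may promote aggregation. Equal parts C-terminal fusion and unlabeled Drp1 can work.
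5. Reimage with a passing probe, checking cutting against unlabeled protein at equal radii before counting scaffolds.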